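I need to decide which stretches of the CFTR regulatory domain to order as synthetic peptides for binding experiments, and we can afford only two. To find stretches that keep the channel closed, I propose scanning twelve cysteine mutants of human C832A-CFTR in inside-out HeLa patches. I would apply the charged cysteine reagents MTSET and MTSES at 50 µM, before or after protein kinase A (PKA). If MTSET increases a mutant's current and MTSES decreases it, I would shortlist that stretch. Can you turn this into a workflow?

Your rule could spend the peptide budget on arbitrary stretches, because C832A-CFTR gives that very pattern in inside-out HeLa patches with no engineered cysteine. Its current grows two- to threefold with MTSET, while 50 µM MTSES causes deep, irreversible inhibition. Not all groups obtain the same result, so start by characterising the parent on your rig.

1. Expose a few parent patches to 50 µM MTSET or vehicle from the cytoplasmic side, some before PKA and some after, then wash. Use other patches for 50 µM MTSES. Include 1 mM ATP in every solution, and always subtract leak, as currents before PKA are very small.
2. Choose your reagent. One that matches vehicle is fine to use. If MTSET stimulates the parent, keep that measurement as your benchmark. If MTSES strongly inhibits it, scan with MTSET alone, since your question does not require a negative charge.
3. Record the parent and all twelve mutants on one schedule. Allow over three minutes in ATP alone, apply 50 µM MTSET until the current is steady, wash in ATP, and finish with 75 nM PKA to a plateau.
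4. Calculate two ratios for each patch: post-MTSET current over ATP-only current, and post-MTSET current over final PKA current.
5. Rank mutants by how clearly they separate from the parent. Use exposure before PKA for this. In this background, Q767C and T774C rise roughly ten- to twentyfold at that stage, but look like the parent when treated after PKA.
6. Cross-check the leaders without reagent by placing alanine or lysine at each site and, in separate constructs, at its neighbours. More activity before PKA supports a role in keeping the channel closed.

Order peptides only for stretches whose MTSET response is clearly distinct from the parent's, giving priority to those that the substitutions also support.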